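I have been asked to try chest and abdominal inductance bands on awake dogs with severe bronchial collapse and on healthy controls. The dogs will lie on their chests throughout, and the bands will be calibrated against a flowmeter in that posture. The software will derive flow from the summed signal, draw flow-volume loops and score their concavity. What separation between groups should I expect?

Posture changes commonly upset band calibration, but these dogs will stay as they were calibrated.

The sensor is new, yet the analysis still indexes a rate by the running total. Whatever the instrument, that total barely advances while the rate is low, so a long slow spell piles up at one end of the graph.

If the bands follow airflow faithfully, the slow end of each affected breath will be crushed into the tip of the loop. I suspect that concavity will separate the groups poorly, and I might wrongly blame the bands.

By facemask, severe collapse can appear as a rapid first exhalation and a drawn-out low-flow tail, with no scooping. I will therefore plot band flow and remaining volume against time. Over five to ten steady breaths, I will take the median fraction of expiration remaining after flow sinks below 25% of peak. Mask values are roughly three quarters in severe cases and a twentieth in healthy dogs. Body-wall movement may not reproduce that faint airflow, so I will record with mask and bands together in several dogs and check that their tails match.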